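Does adding a reagent mean that it reaches its target? Biochemists purifying large complexes from bacteria often add a wall-digesting enzyme to intact cells, yet the product can remain swamped by wall-binding proteins. Sheltered pieces of wall probably survive and carry these along. Digesting after the cells have been broken open gives a cleaner preparation.

In general, a treatment acts on what is exposed, and can leave the most enclosed part of a sample untouched.

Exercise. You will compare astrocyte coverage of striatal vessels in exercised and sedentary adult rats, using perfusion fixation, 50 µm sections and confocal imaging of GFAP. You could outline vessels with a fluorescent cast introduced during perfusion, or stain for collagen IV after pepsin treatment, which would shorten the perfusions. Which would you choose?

Solution. The second option depends on reaching something enclosed. The antibody corresponds to the enzyme, collagen IV to the bacterial wall, and the astrocyte sheath, possibly, to the layers around that wall. If thick sheaths prevent staining, the best-covered vessels are excluded and coverage reads low, perhaps hiding an effect of exercise.

The mechanism is unproven, but GFAP-rich segments in rat brain do often show little or no collagen IV, even in healthy animals. Unlike the bacterial problem, this one has no demonstrated cure by opening the sample, since the gaps persist after pepsin.

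Choose the cast, and validate it in pilot rats. Cold-perfused dextran–acrylamide labels nearly all vessels and preserves GFAP in mice, whereas tomato lectin can miss about 40% of vessel area and fluorescent gelatin can reduce GFAP-positive area. Confirm that the cast continues through GFAP-dense stretches, and that GFAP staining matches conventionally fixed controls. Then measure the percentage of cast surface within a fixed distance of GFAP.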